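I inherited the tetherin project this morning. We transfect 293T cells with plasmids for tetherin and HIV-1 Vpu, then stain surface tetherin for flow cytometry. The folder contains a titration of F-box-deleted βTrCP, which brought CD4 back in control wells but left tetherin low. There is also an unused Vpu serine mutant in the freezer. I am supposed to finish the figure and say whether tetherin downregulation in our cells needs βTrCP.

I cannot answer from this folder. The truncated protein can rescue one substrate while failing on another that needs the same ligase. CD4 vouches only for CD4, and extending the titration would leave me just as uncertain.

First I will recalculate everything as staining without Vpu divided by staining with Vpu, within each treatment and line, because the construct can lower readouts by itself. A ratio of one means Vpu did nothing. Then I will try MLN4924 and dominant-negative Cullin1, since rescue by both would implicate an SCF ligase.

Most of my effort belongs in a CRISPR knockout of both βTrCP1 and βTrCP2. They overlap, and knockdown could leave enough to work. These cells may carry three or more copies and antibodies may mislead, so I will sequence every allele, subcloning mixed PCR products. Losing βTrCP2 can impair growth. If early cuts yield no clones, I will target the WD40 repeats and allow for residual activity.

Next I will stably restore each paralog alone to exclude clonal and off-target effects. βTrCP2 is essential to include because Vpu mainly uses it against CD4 and tetherin. I cannot assume βTrCP1 will substitute. Dependence would send the ratio toward one in the knockout and back up with add-back, perhaps above parental.

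The serine mutant goes beside wild type in every line. Their difference should disappear and then return. However, this mutant can also lose AP-1/AP-2 binding, and its tetherin defect is disputed. If a gap remains, I will test whether direct clathrin linkage closes it. Activity both retain would suggest a ligase-independent route.

I will include CD4 and an insensitive protein, titrate tetherin, and blot alongside staining, since protein can recover without reaching the surface. Persistent downregulation in a verified knockout that rescues CD4 would send me to other ligases.

Nobody knows how often this construct misleads, so either outcome is possible. Even dependence would not prove direct ubiquitination.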